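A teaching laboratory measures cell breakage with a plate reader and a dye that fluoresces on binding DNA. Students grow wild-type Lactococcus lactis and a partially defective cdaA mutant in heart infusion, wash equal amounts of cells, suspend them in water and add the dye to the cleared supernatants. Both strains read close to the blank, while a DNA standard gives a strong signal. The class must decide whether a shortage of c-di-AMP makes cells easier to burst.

1. Do these readings establish equal stability?

No. Growth in heart infusion, glucose-M17 or salted broth can protect the mutant even after washing, whichever instrument detects the DNA.

2. What should the class change?

They should dilute both starters 1:100 into unsalted glucose-yeast extract broth, grow them to about OD600 0.5, and measure again. The mutant should now release more DNA than the wild type.

3. With little evidence across mutants, how can they check this explanation?

They can test parallel mutant cultures grown in heart infusion and in the new broth plus 0.05-0.2 M NaCl, expecting lower signals.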